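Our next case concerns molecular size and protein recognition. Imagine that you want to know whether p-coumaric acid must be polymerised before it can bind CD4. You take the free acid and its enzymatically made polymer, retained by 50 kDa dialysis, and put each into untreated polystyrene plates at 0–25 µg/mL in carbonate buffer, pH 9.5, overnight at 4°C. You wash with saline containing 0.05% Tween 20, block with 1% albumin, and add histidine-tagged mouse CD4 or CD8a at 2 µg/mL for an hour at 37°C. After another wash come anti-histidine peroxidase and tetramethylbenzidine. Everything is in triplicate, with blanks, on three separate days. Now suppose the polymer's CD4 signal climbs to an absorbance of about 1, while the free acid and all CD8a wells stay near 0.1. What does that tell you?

A signal in this assay requires both that the compound stays on the plate and that CD4 binds it. At pH 9.5, p-coumaric acid is a 164 Da, water-soluble anion, with its carboxyl group and much of its phenol ionised. It has little reason to adsorb to untreated polystyrene, and Tween washes should remove nearly all that does. A large aromatic polymer attaches through many contacts and can survive washing. The likely difference in coating is therefore easily enough to explain the whole contrast. Any monomer remaining might also be too buried against the plastic to bind.

General protein stickiness is a lesser concern. The low CD8a signal argues against the polymer simply capturing the histidine tag or detection antibody, provided the CD8a is intact and equally detectable.

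The result shows that immobilised polymer binds CD4 in preference to CD8a. It does not show that polymerisation is required, because the free-acid wells are probably just albumin-blocked plastic. To test that, preincubate CD4 with graded free acid, up to millimolar concentrations at controlled pH, and add it to polymer-coated wells, using soluble polymer as the positive competitor. Inhibition would suggest monomer binding, while its absence would favour a need for polymerisation at that site.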